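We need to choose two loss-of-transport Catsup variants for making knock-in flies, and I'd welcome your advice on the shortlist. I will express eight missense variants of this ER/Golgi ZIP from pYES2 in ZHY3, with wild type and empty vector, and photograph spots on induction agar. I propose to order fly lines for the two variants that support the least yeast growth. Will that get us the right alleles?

You could end up ordering your most active alleles. Functional Catsup inhibits ZHY3 by letting organellar zinc accumulate in the cytosol, despite the strain's uptake defect. Variants that have lost transport should grow more like the empty vector.

First, spot all ten strains in tenfold steps on galactose/raffinose medium alone, with 20 µM of the chelator TPEN, and with 3 mM ZnCl₂. Put wild type and vector on every plate, include dextrose controls, and grow at 30 °C.

Next, remove from your shortlist any slow variant whose own growth recovers on TPEN and is selectively worsened by zinc. That behavior is consistent with continued transport into the cytosol. Judge recovery against the same variant without TPEN, since suppressing the control can also make the strains look alike.

Then check protein levels by immunoblot, because a variant that is barely made will also resemble the vector.

Order flies for two variants that are expressed comparably to wild type but have lost both the TPEN-reversible slowdown and the extra zinc sensitivity.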